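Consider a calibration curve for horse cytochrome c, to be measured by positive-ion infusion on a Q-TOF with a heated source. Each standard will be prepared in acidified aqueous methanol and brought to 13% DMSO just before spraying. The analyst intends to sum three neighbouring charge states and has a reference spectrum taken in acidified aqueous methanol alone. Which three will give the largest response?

The reference spectrum may point to the wrong three. Under these conditions, DMSO beyond about 3% moves intensity into lower charge states, with the average dropping by one to three near 15%. The effect varies among laboratories and should be verified by spraying the protein with and without DMSO, keeping everything else equal. Until then, acquire the full envelope with a margin on each side, the larger at high m/z. Build the calibration on the three adjacent states whose summed intensity is greatest in the 13% DMSO control.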